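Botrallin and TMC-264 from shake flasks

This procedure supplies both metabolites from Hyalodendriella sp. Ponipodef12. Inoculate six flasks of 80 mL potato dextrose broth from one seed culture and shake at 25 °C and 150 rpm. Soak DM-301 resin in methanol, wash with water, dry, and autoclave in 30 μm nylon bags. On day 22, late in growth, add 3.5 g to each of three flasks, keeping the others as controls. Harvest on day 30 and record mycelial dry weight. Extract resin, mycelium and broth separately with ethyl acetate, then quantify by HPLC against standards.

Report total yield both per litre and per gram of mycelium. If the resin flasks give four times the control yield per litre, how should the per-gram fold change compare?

Yield per gram is yield per litre divided by mycelial dry weight per litre, so the two fold changes differ only if the resin changes the final biomass.

Resin can adsorb nutrients or remove inhibitory products, which could matter if it were present from inoculation. Here all six flasks share a seed culture and grow identically for 22 days, so most of the mycelium already exists when the resin arrives. This type of resin also binds aromatic metabolites much more strongly than it binds glucose or salts, and the bags keep the beads out of the weighed mycelium. Any biomass difference over the last eight days should be modest. Even a 10% difference either way would only move the result to about 3.6- or 4.4-fold. For growth to explain the whole gain, biomass would have to quadruple in a culture that has nearly stopped growing.

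The per-gram increase should therefore also be about fourfold, meaning that the resin raises the amount of product obtained from each gram of fungus.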